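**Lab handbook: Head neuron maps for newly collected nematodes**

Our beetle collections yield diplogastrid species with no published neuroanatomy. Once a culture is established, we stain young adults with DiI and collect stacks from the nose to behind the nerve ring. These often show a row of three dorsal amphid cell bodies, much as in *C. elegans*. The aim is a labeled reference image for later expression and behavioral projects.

1. Number the cells before naming them, because different neurons can produce the same staining pattern. The row is ASK, ADL, ASI in *C. elegans*, but most likely ADF, ASK, ADL in *Pristionchus pacificus*. A new species may match neither.
2. Trace every filled axon, and give this evidence the most weight. A cell that bypasses the amphid commissure and branches dorsally and ventrally on entering the nerve ring laterally is your ADL candidate.
3. Map its neighbors under DIC, including unstained cells, since a neuron can be present without filling. If ADL comes last in the row, consider ASK and then ADF going forward.
4. Record DiO separately, because the dyes need not agree. Add reporters only once they are characterized in that species, as promoter activity also evolves.
5. Inspect endings last. Two cilia on a bulbous base would resemble *P. pacificus* ADF, but cilium number can differ between homologs and cannot settle a name.
6. Mark all names as provisional, and check both sides of several animals. Map dauers afresh, because their uptake can differ.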